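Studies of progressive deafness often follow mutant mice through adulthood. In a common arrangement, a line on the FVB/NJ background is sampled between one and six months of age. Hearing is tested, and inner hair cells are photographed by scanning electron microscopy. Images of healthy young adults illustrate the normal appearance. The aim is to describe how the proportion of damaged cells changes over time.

Every sampling age needs its own wild-type reference, matched for strain and cochlear position. Normal FVB/NJ cuticular plates can grow and become knobbed by about four months while hearing stays good, so a young standard creates false progression.

Derive the criteria from each age's controls, recording apical area and knobs separately from a fixed angle. Where a bulge is ambiguous, examine radial sections by transmission electron microscopy. Normal aging leaves a dense, homogeneous plate, whereas disease may break or displace it and let the apex protrude.

Confocal labeling provides a further check. Microtubules normally encircle a plate filled with actin and spectrin, apart from the former kinocilium site, and their presence in central gaps marks remodeling. Beyond two months, this contrast needs verifying in controls.

Express plate and bundle damage separately as affected cells divided by cells examined, and plot each against brainstem response amplitude loss at the matching frequency.

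Evidence for the age change is limited to one colony. Look for it in your own controls, without assuming that other strains or outer hair cells share it.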